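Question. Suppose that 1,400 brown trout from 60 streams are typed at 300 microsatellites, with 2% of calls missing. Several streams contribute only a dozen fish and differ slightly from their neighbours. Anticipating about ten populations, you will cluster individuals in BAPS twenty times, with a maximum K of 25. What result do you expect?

Model answer. All twenty runs share one setting, and repetition cannot expose error from a choice that never varies. Repeated simulations of one protein likewise make a ranking of physical models look secure, although another protein might reverse it.

Here the unvaried choice is the ceiling, which in BAPS also limits how finely the starting partition divides the fish. The runs may well agree on too few clusters, absorbing the small stream populations.

To find out, cluster whole streams and record the best log marginal likelihood. Any grouping of streams is also a grouping of fish, so a lower individual-level score proves that the search fell short. Raise the maximum through 100, 300, 500 and 800 until the score matches or beats that benchmark and stops improving.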